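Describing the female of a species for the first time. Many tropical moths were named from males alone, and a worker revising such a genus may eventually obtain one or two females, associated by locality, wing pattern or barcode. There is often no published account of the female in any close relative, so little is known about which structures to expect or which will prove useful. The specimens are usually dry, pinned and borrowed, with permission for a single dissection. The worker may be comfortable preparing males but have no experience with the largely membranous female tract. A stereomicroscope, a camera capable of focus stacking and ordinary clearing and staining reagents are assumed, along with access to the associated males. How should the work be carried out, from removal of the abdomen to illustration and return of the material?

Practise on several expendable females of similar size first, then dissect the borrowed specimen in stages, photographing each before anything is removed. Record the moth, labels and intact abdominal tip, and take a leg for barcoding if permitted. Micro-CT, if available, belongs at this point.

Detach the abdomen by pressing it gently upwards, wet it with ethanol, and leave it in 10% KOH overnight at room temperature, checking small specimens after a few hours. Transfer it to water and photograph it with the terminalia still retracted, before descaling or flushing, since hair tufts, pouch contents and mating plugs are easily lost. In Mimallonidae, pouches beside the papillae anales can hold loose setae, apparently from the male, and extension alone can expel most of them. How often this occurs is unknown, so extend slowly, save anything expelled from each side separately, and repeat the photographs. Compare any loose setae with those on the male genitalia, using separate dishes and tools. Keep all washings until finished.

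Open the pelt along one side and locate the corpus bursae, which may reach far forward. Separate the genitalia between segments seven and eight, leaving sternite seven attached if it is fused around the ostium. Ease out the tract without pulling on the ductus, preserving the origin of the ductus seminalis and any appendix bursae. Photograph any spermatophore, then remove it through a small slit away from the signa. If tissue clings, return it to KOH. Stain in dilute chlorazol black for seconds at a time.

Stack ventral, dorsal and lateral views in glycerol, with scale bars, raising the concentration gradually so that the bursa doesn't collapse. Add a line drawing where membranes photograph poorly. Because the useful characters are unknown, describe the papillae anales, both pairs of apophyses, segment eight, sterigma, ostium, antrum, ducts, bursa and signa, noting absences separately from damage. Compare the external features with the males, and state the evidence for the association and the number examined.

Store the genitalia, pelt and any saved contents as the lender prefers. A glycerol microvial preserves their shape, while a Euparal slide is more permanent but fixes one view. Give the moth and preparation matching numbers, and return them with the images, leaving any second female intact.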